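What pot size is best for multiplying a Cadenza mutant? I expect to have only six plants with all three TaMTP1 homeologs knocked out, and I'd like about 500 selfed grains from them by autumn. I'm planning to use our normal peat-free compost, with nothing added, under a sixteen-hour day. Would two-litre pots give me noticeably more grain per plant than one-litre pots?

Neither size will give you grain in compost. Its ordinary zinc content poisons the flowers of Cadenza triple knockouts, making them both male- and female-sterile. Even soil with half as much zinc leaves them without selfed seed.

Change the medium while the plants are young. Wash the compost off their roots, repot in equal volumes of sand and perlite, and give a complete nutrient solution containing just 0.005 µM ZnSO₄ three times a week until they ripen. That restores normal seed set, so do it for all six.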